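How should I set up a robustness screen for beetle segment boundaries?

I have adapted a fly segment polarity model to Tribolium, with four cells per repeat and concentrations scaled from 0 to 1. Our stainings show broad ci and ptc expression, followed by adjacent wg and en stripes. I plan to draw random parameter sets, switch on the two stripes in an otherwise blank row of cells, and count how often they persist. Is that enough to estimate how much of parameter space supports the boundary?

Accepted answer:

Change the blank row first. Your stainings say that ci and ptc are already on when the stripes appear. If they start at zero, the simulation has to build up CN, the repressor form of CI, while WG is already spreading. WG can switch on en in the wrong cell during that delay, and a multistable network can keep the error permanently. You could lose most of your successes this way, and adding a little noise to the zeros won't reveal it.

Do the following afresh for every draw, because the background depends on the parameters.

1. List what is present at your starting stage. Here that means ci, ptc and their products CI, CN and PTC.
2. Take their equations in a single cell, fix EN and HH at zero, and solve for all five derivatives equal to zero. Use a root finder with several guesses to check uniqueness. This subnetwork can oscillate, so the endpoint of a long integration is unreliable.
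3. Put the solution in every cell outside the en stripe, including wg cells. Leave those species at zero in en cells, where EN represses ci.
4. Set wg and WG to 1 in one cell per repeat, and en and EN to 1 just behind it. Everything else, including hh, stays at zero.
5. Optionally, equilibrate the WG pools with wg held at 1 in its stripe. Expect little extra benefit.

Then compare steady-state levels with the half-maximal constants. Intracellular WG should exceed its autoactivation constant in the wg cell and stay below it next door, counting imports. Extracellular WG at the en cell should exceed the en activation constant, and CN in cells lacking EN should exceed the en repression constant. If many draws pass but fail in simulation, suspect the start.

The effect in your beetle model is uncertain, so run both starts on identical draws and report both fractions. Steady state only approximates the embryo, and starting nearer the target makes success easier.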